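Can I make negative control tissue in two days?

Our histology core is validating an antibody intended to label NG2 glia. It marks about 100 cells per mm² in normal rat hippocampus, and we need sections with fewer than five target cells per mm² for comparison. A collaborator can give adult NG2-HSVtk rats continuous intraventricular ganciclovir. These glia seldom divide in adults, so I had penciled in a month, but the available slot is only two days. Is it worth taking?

Yes, two days should suffice. Ask for 10 mg/ml at 1 μl/h, which delivers 10 × 1 × 24 = 240 μg per day.

Your month assumes that the cells keep their usual pace while others die around them. In fact, losing a neighbor prompts NG2 glia to divide, and division exposes them to ganciclovir. This feedback seems to sweep through essentially the entire population, taking out roughly 85% in a day and upwards of 99% in two.

Estimate what remains as baseline density times surviving fraction. One day leaves around 100 × 0.15 = 15 cells per mm², which misses your requirement. Two days should leave less than one.

Use hippocampus near the ventricle on the cannula side, since distant regions may behave differently. Experience varies between labs, so qualify each block on adjacent sections. Cells carrying both Olig2 and an established NG2 stain should be nearly absent, without a rise in Olig2-positive, NG2-negative cells. Expect inflammation, neuronal loss and NG2-positive debris and pericytes, so leftover signal does not automatically condemn your antibody.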